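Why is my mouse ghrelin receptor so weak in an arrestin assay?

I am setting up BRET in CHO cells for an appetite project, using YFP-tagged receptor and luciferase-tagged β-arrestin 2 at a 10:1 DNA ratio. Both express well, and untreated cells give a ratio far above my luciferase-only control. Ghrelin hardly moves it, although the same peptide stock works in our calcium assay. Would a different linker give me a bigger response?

Try much less receptor before recloning. The ghrelin receptor is constitutively active, so a large excess may capture arrestin before you add peptide. That would explain both your high baseline and your small response.

Fix arrestin at a low, reliably luminescent amount, perhaps 100 ng per well of a six-well plate. Screen 1, 3, 10, 30, 100, 300 and 1,000 ng receptor plasmid, equalizing total DNA with empty vector. Keep the lowest doses, since a modest cut may leave you on the plateau.

Test each transfection with vehicle, saturating ghrelin and a ghrelin receptor inverse agonist. Calculate acceptor/donor emission and subtract the vehicle ratio from each ligand ratio. If the inverse agonist lowers BRET where ghrelin does little, that dose is too high for agonist work. Take the dose giving the largest repeatable ghrelin increase, after confirming that donor counts hold steady and the baseline drops with receptor DNA.

The evidence for this approach comes from tagged P2Y1 in HEK293T cells, so let your own titration decide whether it applies here.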